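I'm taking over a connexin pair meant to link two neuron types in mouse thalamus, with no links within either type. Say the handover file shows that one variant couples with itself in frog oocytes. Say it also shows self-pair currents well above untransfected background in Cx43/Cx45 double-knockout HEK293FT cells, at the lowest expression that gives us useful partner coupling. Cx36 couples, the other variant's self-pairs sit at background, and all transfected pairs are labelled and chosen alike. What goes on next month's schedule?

The question is whether this self-coupling applies to the cells and dose we care about. I would hold off on redesign if the oocytes were my only evidence, since a variant can couple with itself there and show nothing detectable in mammalian cells.

Here, though, the file includes mammalian recordings at our working expression, and they agree with the oocytes. The untransfected knockouts tell me how much coupling the cells have on their own, and the variant is well above that. Cx36 shows that the recordings work, and the way pairs were picked favours no transfected group. Turning expression down isn't an option either, because we would lose the partner coupling that we need.

So the plain reading holds, and I need no further test to act on it. This variant fails our requirement, as it could join neurons of the same type and confuse any effect of linking the two types. I'll keep the other variant as my starting partner and spend next month redesigning the one that self-couples.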